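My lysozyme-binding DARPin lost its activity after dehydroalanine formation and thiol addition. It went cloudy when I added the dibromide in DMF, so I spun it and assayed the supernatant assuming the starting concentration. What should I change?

Most likely your DARPin precipitated and you assayed far less protein than you assumed. Measure what remains in the supernatant, desalting first if you use A280, and run equivalent fractions of starting material, supernatant and any saved pellet on a gel. Then repeat the assay at the measured concentration. If binding returns, you only have a recovery problem.

Cloudiness on addition suggests a high local DMF concentration, although the dibromide itself can also precipitate. For the next attempt, I would make these changes:

- Keep final DMF at or below about 5%, and add the stock in small portions with immediate, gentle mixing. Try DMSO if DMF is poorly tolerated.
- Use about 0.5 to 1 mg/mL protein in 50 mM phosphate at pH 8 with 150 mM NaCl. Reduce it and desalt just beforehand, since leftover reductant interferes.
- Assuming you use DBHDA, compare 10, 25 and 50 equivalents on a small scale, going higher only if conversion requires it.
- Allow 30 to 60 minutes at room temperature, then 1 to 3 hours at 37 °C. Confirm the 34 Da loss from cysteine by LC-MS, and desalt before adding the thiol, with its stock adjusted to pH 8.

Include a protein sample with DMF alone and a buffer sample with dibromide stock alone. Cloudiness in the first implicates the solvent, while cloudiness in the second means the reagent is coming out. If only the complete reaction clouds, modification is probably destabilising the protein, so lower the reagent excess and temperature.

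If soluble product of the correct mass still binds poorly at a known concentration, test the unmodified cysteine mutant against the parent. A weak mutant means the site matters for binding or folding. An active mutant points to the new side chain or the D/L mixture formed on addition, which helices tolerate poorly. In either case, move the site to an exposed loop or terminus away from the binding face.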